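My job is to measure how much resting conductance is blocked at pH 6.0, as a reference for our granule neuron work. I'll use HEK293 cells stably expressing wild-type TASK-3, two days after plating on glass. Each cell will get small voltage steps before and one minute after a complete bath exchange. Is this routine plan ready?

Young cultures and one quick reading make me think of slow responses being scored as absent. A TANGO2-family protein, for instance, can need hours to show heme binding, so an immediate scan misses it. Likewise, DPP6 knockdown looks weak in granule neurons at days 8–10 compared with days 14–18, probably because they are immature.

That error needs some slow step between treatment and readout, and I have none. The line already makes the channel, and external protons inhibit it directly within seconds. No protein has to be depleted and no neuron has to mature.

The plan can run as written. I'll record two days after plating, take the one-minute reading, and express the fall in conductance as a fraction of each cell's baseline.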